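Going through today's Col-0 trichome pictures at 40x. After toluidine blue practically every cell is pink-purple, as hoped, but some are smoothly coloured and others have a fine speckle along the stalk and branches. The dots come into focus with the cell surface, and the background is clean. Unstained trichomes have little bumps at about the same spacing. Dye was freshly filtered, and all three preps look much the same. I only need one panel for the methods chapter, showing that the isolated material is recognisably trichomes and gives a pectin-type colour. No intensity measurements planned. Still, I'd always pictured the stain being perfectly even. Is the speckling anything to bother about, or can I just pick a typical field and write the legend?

Pick a typical field and write the legend. The speckles are almost certainly papillae, the normal little bumps on the surface of mature Arabidopsis trichomes. They focus with the surface and match the spacing of the bumps on your unstained cells, while the filtered dye and clean background argue against precipitate. Their prominence varies with maturity and focal plane, so a mixture of smooth and speckled cells is expected.

Choose a field with at least one whole, clearly branched trichome, ideally with both appearances represented. If 40x crops the branches, a lower-power view will make the cells easier to recognise. Add a scale bar.

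The legend could read: "Isolated Col-0 trichomes stained with toluidine blue O. The pink-purple metachromatic colour is consistent with acidic wall polysaccharides such as pectin. Fine speckling corresponds to surface papillae, also visible in unstained trichomes. The image is representative of three preparations. Scale bar, [x] µm."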